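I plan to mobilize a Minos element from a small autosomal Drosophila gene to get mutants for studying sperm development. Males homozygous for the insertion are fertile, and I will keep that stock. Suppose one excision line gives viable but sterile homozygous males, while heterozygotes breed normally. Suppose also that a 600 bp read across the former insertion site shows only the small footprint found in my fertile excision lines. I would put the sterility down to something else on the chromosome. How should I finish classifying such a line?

Calling it a background mutation could cost you the mutant you set out to make. Your read covers 600 bp and says nothing about the rest of the gene.

Lethal P-element excision lines can be alleles of the targeted locus despite a clean insertion site, and can carry a tiny indel 1–2 kb away. The evidence comes from just one insertion, at *acal*, and it is unsettled whether those indels cause the lethality. For Minos and sterility this is only a risk, but a cross will check your line cheaply.

1. Cross both the excision line and the parental stock to a deficiency spanning the gene, and test the fertility of sons carrying each chromosome over the deficiency. This is the deciding step. If both kinds are fertile, outcross and look elsewhere. If only the excision sons are sterile, continue.
2. Test the line against independent alleles and mutations in neighboring genes, since the deficiency may remove several genes.
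3. Extract DNA from homozygous adults.
4. Sequence the entire transcribed region and its flanks, about 5 kb for a small gene. Include products of normal size, because a routine gel cannot show a change of a few bases.
5. Compare the reads with the parental stock, background strain, reference assembly and other alleles. The reference alone cannot separate new changes from old polymorphisms.
6. Confirm any unique change by an independent PCR, and record it as a candidate. If none appears, try a wider window first.
7. Test whether a transgene restores fertility. Rescue ties the defect to the region in the construct without identifying the responsible bases. Normal transcript levels would not clear the gene.

Blame an unrelated mutation if the deficiency complements and the sterility recombines away from the locus. If the line fails to complement, keep it and sequence the whole gene.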